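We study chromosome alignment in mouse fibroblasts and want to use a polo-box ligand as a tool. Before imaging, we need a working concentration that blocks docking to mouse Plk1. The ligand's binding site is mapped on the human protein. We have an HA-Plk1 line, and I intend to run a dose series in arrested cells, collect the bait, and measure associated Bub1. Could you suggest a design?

The customary design follows a Cdk1-primed partner such as Bub1, but it counts lost docking phosphorylation as though it were displacement. Recovery can shrink by about one third to upward of one half through indirect effects, probably because Plk1 inhibition interrupts positive feedback on Cdk1. Adding nocodazole and okadaic acid is no guarantee against this. You could settle on a dose that leaves much of the domain free.

Base your titration on the self-primed partner PBIP1/CENP-U, with a ligand-resistant bait alongside.

First, find an antibody that detects phosphorylated mouse PBIP1 and gel conditions that resolve it. The slowly migrating form is the one Plk1 brings down.

Second, align the mouse and human proteins and mutate a ligand-contacting residue. Human F559D serves for the allosteric pocket between W410 and F559, whereas other sites require other changes. Show with purified protein that your mutant retains phosphopeptide binding and withstands the ligand. One that cannot bind partners reveals nothing about indirect loss.

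Third, run the series and vehicle in both lines. For every lane, subtract background from phospho-PBIP1 and divide by recovered HA-Plk1. Divide that ratio by the matching vehicle ratio to obtain F. Apparent inhibition equals 1 − F.

Fourth, quantify shifted and unshifted PBIP1 separately in each input, since a steady total can conceal dephosphorylation. Polo-box ligands can alter Plk1 kinase activity, and the mutant may sustain priming that fails in wild-type cells. Cut the time or concentration if the shifted form declines.

Finally, choose a dose where wild-type F is low, mutant F remains close to 1, and priming is intact. A decline on fully resistant bait signals indirect or off-target action. The adjustment 1 − F(wild type)/F(resistant) is unvalidated and presumes the same multiplicative indirect effect in each line.

Your answer will apply only to phosphorylation-dependent docking. Support comes from limited work in human cells and is inconsistent across labs, so keep Bub1 on the blots to test whether fibroblasts behave this way.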